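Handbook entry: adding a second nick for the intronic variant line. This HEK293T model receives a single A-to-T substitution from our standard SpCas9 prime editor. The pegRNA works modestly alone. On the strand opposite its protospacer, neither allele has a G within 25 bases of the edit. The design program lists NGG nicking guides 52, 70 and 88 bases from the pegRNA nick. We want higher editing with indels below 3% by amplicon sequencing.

Indel reads arise largely when both strands are nicked simultaneously. Edit-specific guides reduce this, and NGG-only searches can overlook those with NAG PAMs. Here, both PAM classes would need a nearby G, and there is none, so nothing was overlooked.

1. Order the three listed guides, because they lie in the usual 40–100-base range.
2. Sequence replicates with untreated and pegRNA-only controls, because inactive guides also look clean.
3. Choose the best edit-to-indel ratio among guides that improve editing with under 3% indels. Otherwise omit the nick, since it is optional.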